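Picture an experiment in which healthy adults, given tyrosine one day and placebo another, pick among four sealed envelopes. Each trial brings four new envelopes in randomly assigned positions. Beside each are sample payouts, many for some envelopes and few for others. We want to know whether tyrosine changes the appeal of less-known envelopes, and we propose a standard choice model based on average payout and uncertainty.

Notice that no envelope ever returns, and position predicts nothing. When healthy adults revisit four options with drifting rewards, the modelling of repetition matters: tyrosine's exploration effect is near zero with a previous-choice bonus, yet borderline negative with a better-fitting, fading memory of choices. Here, though, there is no lasting option to keep choosing.

So make choice probability proportional to exp[β(μ + φU)], where μ is the displayed average, U its uncertainty and β consistency. Estimate tyrosine's shift in the exploration weight φ, and report it as planned.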